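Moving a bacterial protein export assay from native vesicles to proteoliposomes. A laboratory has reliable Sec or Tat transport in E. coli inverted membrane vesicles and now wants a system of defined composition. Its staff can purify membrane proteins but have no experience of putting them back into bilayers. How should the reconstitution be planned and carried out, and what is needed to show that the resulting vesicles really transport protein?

Start with SecYEG, SecA and proOmpA, which work with ATP alone. Tat needs a sustained proton motive force and the glycolipid MPIase, and is much harder to reconstitute from purified components, so treat it as a research project.

- Dry E. coli polar lipids, hydrate at 10 to 20 mg/ml in 50 mM HEPES pH 7.5, 50 mM KCl, and extrude through 200 nm filters.
- Dilute to 4 mg/ml and titrate in Triton X-100 until turbidity just begins falling.
- Add DDM-purified SecYEG at about 1:100 protein to lipid by weight, also trying 1:50 and 1:200. Incubate for 30 minutes.
- Remove detergent with three or four additions of washed Bio-Beads, about 40 mg/ml each, at 4°C, including one overnight. Never let the beads dry.
- Pellet and resuspend. Check incorporation by flotation, orientation by proteolysis and sealing by dye retention.

Assay at 37°C with SecA, SecB, 2 mM ATP, 5 mM magnesium, DTT and an ATP regenerating system. Require time-dependent protease protection that disappears without ATP, SecA or SecYEG, with a defective signal sequence, and when detergent accompanies protease. Run native vesicles alongside, and score protected precursor, since there is no signal cleavage without leader peptidase. If activity is poor, try more beads, then octyl glucoside dilution.

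For Tat, co-reconstitute TatABC and ATP synthase from octyl glucoside. Add MPIase purified from E. coli, since it appears to recruit precursors and neither commercial lipids nor membrane extracts reliably supply enough. Fuse in liposomes carrying MPIase and diacylglycerol (which stabilises the gradient) by three rounds of freezing, thawing and sonication, aiming for 5% each of final phospholipid. Extrude, verify the gradient, and use twin-lysine and uncoupler controls. This recipe is not yet widely established, so compare with and without MPIase.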